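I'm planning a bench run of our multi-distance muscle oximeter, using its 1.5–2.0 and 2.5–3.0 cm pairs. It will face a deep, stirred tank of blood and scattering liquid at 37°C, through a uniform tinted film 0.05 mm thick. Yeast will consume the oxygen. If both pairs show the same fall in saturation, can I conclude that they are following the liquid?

Both pairs look through one covering, and readings exposed to a common distortion can match while both are off. On a thigh, that probably happens because millimetres of fat occupy part of each sampled volume and desaturate less than the muscle below. It requires a layer thick enough to contribute its own signal to the slope.

Your only covering is a very thin absorber. It removes about the same fraction of light at every distance, shifting the intercept of log amplitude against distance while barely touching the slope used to calculate saturation. Everything beneath it is uniformly mixed. So yes, attribute the fall to the liquid, and report the two pairs as planned.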